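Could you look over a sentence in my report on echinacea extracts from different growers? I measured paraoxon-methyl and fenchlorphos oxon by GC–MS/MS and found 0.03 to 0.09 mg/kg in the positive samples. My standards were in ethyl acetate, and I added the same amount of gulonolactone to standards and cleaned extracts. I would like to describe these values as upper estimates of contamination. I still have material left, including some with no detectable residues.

Oxon results are usually called conservative because matrix shields active sites, but your two compounds can instead read about half their true level against solvent standards. Equal gulonolactone is no safeguard, since it may suppress them when matrix is present, even while benefiting other pesticides.

Drop "upper estimates". The effect is not established for echinacea, so spike your cleaned blank and compare it with equally concentrated solvent standards, both with and without protectant. If the spikes read low, rerun the samples against standards made in blank extract, and confirm that a fresh pre-extraction spike recovers 70–120%.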